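An immunologist would naturally assume that half an hour captures the flash of light from stimulated neutrophils, since several mammals peak within fifteen minutes. Horse blood peaks near an hour, for unknown reasons that may include protocol differences. A recording timed for another species stops on the upslope and makes slow look feeble.

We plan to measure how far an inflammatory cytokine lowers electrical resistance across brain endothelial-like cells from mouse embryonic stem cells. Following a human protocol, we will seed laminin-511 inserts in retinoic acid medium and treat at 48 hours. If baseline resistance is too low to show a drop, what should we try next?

Again, one species is setting the clock for another.

| Neutrophils | Barrier |
|---|---|
| Faster mammals | Human cells |
| Thirty-minute recording | Two-day culture |
| Light still rising | Resistance still rising |

Expect an early baseline to understate these cells, so that a usable model gets abandoned. They reach roughly 140 Ω·cm² on day 3 and 350–400 by day 7.

Try a longer culture, changing the medium daily with 10 µM retinoic acid. Add the cytokine once resistance levels off, within days 5–10. The analogy can't tell you about coating, but that matters too: use 80 µg/mL collagen IV with 20 µg/mL fibronectin, which gives more than double the resistance of laminin-511.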